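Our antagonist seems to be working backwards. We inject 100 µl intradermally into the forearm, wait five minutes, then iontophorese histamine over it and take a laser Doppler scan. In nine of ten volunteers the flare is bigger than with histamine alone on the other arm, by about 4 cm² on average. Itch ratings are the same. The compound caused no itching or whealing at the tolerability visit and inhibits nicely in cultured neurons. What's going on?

My best bet is that you're measuring the injection's own flare on top of the histamine response. A needle and 100 µl of saline can produce roughly 3 cm² of raised perfusion at five minutes, without itch or a true wheal. Your comparison arm gets no injection, so this would explain both the extra area and the unchanged itch.

The compound or its vehicle may add to that by dilating vessels or weakly activating nociceptors, which a tolerability check for itch and whealing could miss. Less likely, the puncture and bleb could alter histamine delivery by giving the current an easier path, though I'd expect itch to change too.

This background varies between setups and may be small in yours, so measure it. Inject vehicle and compound in three or four volunteers, with no histamine, and scan at baseline and every five minutes for 40 minutes. Similar patches at both sites point to the injection or vehicle, and a saline site will distinguish those. If vehicle exceeds saline, check its pH, tonicity and cosolvent. If compound exceeds vehicle, it is vasoactive or irritant, so try a lower concentration.

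Then repeat the challenge with 100 µl of vehicle at the matching site on the other arm, randomised and blinded, keeping compound and vehicle sites without histamine for comparison. Wait until perfusion has returned to baseline, usually 20 to 30 minutes, and rescan just before applying histamine. Use a 30 gauge needle, inject slowly, and keep the puncture outside the chamber if you can. Simply subtracting 4 cm² from your existing results won't work, because overlapping flares don't add neatly. If the compound clears too quickly for that wait, try 20 to 50 µl, or topical delivery if it penetrates.

These data don't show that the antagonist works backwards, but the unchanged itch gives no sign of inhibition either. If it only matches vehicle in the repeat, check that the histamine dose is submaximal and the treated skin covers the whole chamber. A lidocaine site, without adrenaline, will show whether your setup can detect a blocked flare.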